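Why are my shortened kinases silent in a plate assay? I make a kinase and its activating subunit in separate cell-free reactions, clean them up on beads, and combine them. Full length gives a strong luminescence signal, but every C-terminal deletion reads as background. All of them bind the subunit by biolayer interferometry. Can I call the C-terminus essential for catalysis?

Not yet. Translate each deletion, and full length, in the same reaction as the subunit. The subunit may shield a sticky surface as the kinase is made. Full length may recover from missing that protection while a deletion cannot, even though it still binds. Purify the complexes, remove aggregates, and compare both routes at equal kinase concentration with saturating subunit. Activity after co-expression shows that catalysis does not need the deleted region. Failure by both routes suggests a requirement, provided a soluble complex formed. Evidence for such rescue is limited, so test each deletion.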